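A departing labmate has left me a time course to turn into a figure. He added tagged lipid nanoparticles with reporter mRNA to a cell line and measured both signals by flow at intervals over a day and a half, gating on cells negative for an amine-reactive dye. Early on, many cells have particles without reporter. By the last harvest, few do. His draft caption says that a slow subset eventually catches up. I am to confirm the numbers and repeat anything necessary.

Catching up is a claim about the same cells over time, and these percentages don't follow individual cells. The dark group would also shrink if its members died and disappeared. Lipid nanoparticles can produce exactly such a group within a couple of hours: injured cells, well loaded with particles, that express next to nothing.

So where do his early non-expressers sit on scatter? I'll clear out debris and doublets, use the untreated sample to locate the main population, and separately outline anything shifted down in forward scatter at about the same side scatter. Back-gating the particle-positive, reporter-negative events will show which region they occupy.

Could they be injured despite his dye? Yes. With eFluor 450, something like one in two can slip through, though nearly all stain with propidium iodide (PI) and Annexin V. I can't assume that ratio here, since it is known only for one cell line and dye concentration. Nor would a heat-killed tube settle it. I need both staining methods on particle-treated cells.

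I'll repeat each harvest and dose, adding companion wells with unlabelled particles and non-fluorescent cargo if the channels conflict. Unfixed aliquots go into calcium-containing binding buffer with titrated Annexin V and 5 µg/mL PI. After 15–30 minutes in darkness at room temperature, I'll top up with buffer and run them without washing.

Only unstained cells in the main region count as live. Low-scatter, stained cells get labelled damaged or dying. If their fraction of singlets is d and his dye removes e, they form (d − e)/(1 − e) of his live gate. Supposing d = 0.30 and e = 0.15, that is about 18%.

The figure will show each population's frequency, uptake, expression and absolute count over time. Delay remains possible for healthy non-expressers, and unchanged scatter with matching stains would vindicate his gating. A falling percentage alone won't support the caption.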